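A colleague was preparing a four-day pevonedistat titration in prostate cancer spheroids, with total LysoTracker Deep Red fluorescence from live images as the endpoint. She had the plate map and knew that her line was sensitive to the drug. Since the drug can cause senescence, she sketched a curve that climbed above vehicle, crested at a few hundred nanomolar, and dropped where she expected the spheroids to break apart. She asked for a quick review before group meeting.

Redraw the curve so that it descends from the vehicle level, with its midpoint near the expected ATP EC50. Deep Red accumulates in a spheroid's living outer layers, so its total reflects how much viable tissue remains. Arrest raises mean intensity only slightly while reducing size relative to controls. At your proposed crest, the signal may already be less than half of vehicle, because the decline begins well below the doses causing disintegration. This behavior is established only for short treatments in a few models, so confirm it by measuring ATP in the same wells.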